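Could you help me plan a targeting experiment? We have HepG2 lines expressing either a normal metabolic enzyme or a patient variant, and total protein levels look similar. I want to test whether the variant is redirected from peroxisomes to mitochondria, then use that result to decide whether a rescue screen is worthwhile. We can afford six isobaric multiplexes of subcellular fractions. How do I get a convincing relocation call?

A localisation profile arises because a protein travels with its organelle into each fraction. Relocation is therefore visible only if the two organelles travel differently.

An 8–18% equilibrium iodixanol gradient could leave yours close together and obscure the shift. I would use differential centrifugation, which can separate them clearly, probably by size. That preference rests on one human line, and other laboratories' experience varies. With mouse liver, pelleting and then denser iodixanol works well, with peroxisomes at the higher density. Pilot your own cells first.

Homogenise gently in isotonic sucrose without detergent, clear at 200 × g, and collect nine pellets at ascending forces up to roughly 120,000 × g, plus the supernatant. Run three replicates per line, one per multiplex, and normalise profiles to unit sum.

Divide the mean Euclidean distance between peroxisomal and mitochondrial markers by the mean distance within each set. Ratios near one make a negative result uninformative. If they separate, look for a reproducible shift towards mitochondrial markers. Include endosomal markers, which can resemble peroxisomes, and check the weak boundaries: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.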